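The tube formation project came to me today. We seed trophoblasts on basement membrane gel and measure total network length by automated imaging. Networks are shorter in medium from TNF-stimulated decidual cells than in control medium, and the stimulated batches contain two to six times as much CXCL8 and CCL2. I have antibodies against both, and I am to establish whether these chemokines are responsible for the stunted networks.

I must first titrate the antibodies on the gel itself, in control as well as stimulated medium. Baseline CXCL8 and CCL2 appear to support tube formation, so saturating both could leave short networks even if their excess caused the original defect. My target is the normal amount of signal, and a dose borrowed from another readout may miss it.

I'll use zero and five doublings of concentration starting at 0.125 µg/mL, for each antibody and for the pair, which may need less of each. Both media get isotype wells at equal total IgG, and I'll include a serum positive control.

For network length, my rescue score is (stimulated with antibody − stimulated with isotype)/(control with isotype − stimulated with isotype). Two equally stunted antibody wells would show no restoration. I want the lowest dose scoring near 1 that leaves control networks intact.

I'll retitrate across batches, because a dose suited to the sixfold batch could overshoot the twofold one. The idea of an optimum rests on little evidence, so I'll also see whether graded recombinant chemokines shorten networks in control medium.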